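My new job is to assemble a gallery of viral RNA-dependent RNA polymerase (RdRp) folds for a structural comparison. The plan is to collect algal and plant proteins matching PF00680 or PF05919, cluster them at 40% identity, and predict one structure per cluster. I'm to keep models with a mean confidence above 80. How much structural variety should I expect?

Everything in the gallery gets in through the same door, a match to an alignment I haven't read. Whatever variety went into that alignment will come back out in the hits, including any outsiders that were filed there by mistake.

For these two families, the outsiders have been reverse transcriptase (RT) relatives such as maturases, which plants and algae have in quantity. They share the polymerase palm fold and may well give confident models, so my confidence filter is no defence. I should expect more variety than the viruses really supply, though I can't say how much. I might even present a maturase's extra domains as a new viral architecture.

So I can't take even the best matches as viral, and must sort them before clustering. I'll make trees from the source alignments and see where the established RdRps and RTs fall. If both are there, each group gets its own profile. I'll keep hits whose RdRp score minus RT score is positive, setting aside margins that withheld known proteins show to be ambiguous. After removing strong RT BLAST matches, I'll admit those with a PalmScan RdRp core and a Foldseek bit score above 100 against an RdRp.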